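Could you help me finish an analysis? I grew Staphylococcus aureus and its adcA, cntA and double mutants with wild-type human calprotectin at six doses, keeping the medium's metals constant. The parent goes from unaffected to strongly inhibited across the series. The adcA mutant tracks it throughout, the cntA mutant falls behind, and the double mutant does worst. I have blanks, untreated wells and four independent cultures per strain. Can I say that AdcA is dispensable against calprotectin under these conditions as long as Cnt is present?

Yes, that reading is sound. Trouble arises in this assay when a zinc-only variant stands in for native calprotectin. The manganese and iron it leaves unbound seem to obstruct zinc capture by staphylopine, making AdcA look more important than it otherwise would. You used wild-type protein, with both sites intact, so your cultures already experienced the metal restriction you are asking about. I would finish with the data you have.

First, subtract the blanks and calculate R for every culture by dividing its treated optical density by its untreated value.

Next, calculate 1 − R(mutant)/R(parent) at each dose. Plot the means with confidence intervals from your independent cultures, so readers can see how small an adcA defect you could have detected. Flag any ratios based on readings close to the blank.

Finally, show all three mutants together. The double mutant's poorer growth relative to either single mutant indicates that the systems overlap in function. Write that losing AdcA caused no detectable defect against calprotectin in this medium when Cnt was intact.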